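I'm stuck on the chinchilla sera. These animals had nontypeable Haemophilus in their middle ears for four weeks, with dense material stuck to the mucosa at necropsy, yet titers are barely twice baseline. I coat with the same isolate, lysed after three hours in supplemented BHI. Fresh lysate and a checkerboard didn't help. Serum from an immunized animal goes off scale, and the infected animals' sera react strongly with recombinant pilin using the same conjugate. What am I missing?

Your coating antigen probably represents the wrong growth state. The dense mucosal material suggests that the animals spent four weeks responding to biofilm, while you are testing against young planktonic cells from rich broth. Those can be poor in type IV pili, iron acquisition proteins and matrix components. The strong pilin response fits this, and together with the immunized serum shows that the animals responded and your detection works.

Grow the same isolate as a static biofilm in tissue culture dishes, in supplemented BHI at 37°C with 5% CO₂ for 48 to 72 hours, changing the medium gently about twice daily. Start from low-passage stock, since several surface antigens are phase variable. Rinse lightly, scrape into PBS and sonicate briefly. Keep the whole suspension, because a hard spin or filtration may discard the material you want.

Coat biofilm and planktonic preparations side by side at 5 to 10 µg/mL, with pilin as the positive control and medium alone as a negative. Titrate paired baseline and week four sera from 1:50. A larger rise over baseline on biofilm would support the explanation. Blotting both preparations with those sera, and with anti-pilin if available, will show what differs.

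The next possibility is that the relevant antigens are present but lost during clarification or crowded off the plastic by cytoplasmic protein. If your current lysate blots well but stays weak in ELISA, switch to an outer membrane or sheared surface preparation, ideally from heme-restricted cultures. If you lyse with detergent, leave it out, as it interferes with coating. An off-scale immune serum can conceal a mediocre coat.

Should crude preparations remain weak, report endpoint titers against recombinant pilin and add one or two defined antigens, such as P5 or protein D. Use pooled sera for the troubleshooting so that you keep the individual baseline bleeds for the final comparison.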